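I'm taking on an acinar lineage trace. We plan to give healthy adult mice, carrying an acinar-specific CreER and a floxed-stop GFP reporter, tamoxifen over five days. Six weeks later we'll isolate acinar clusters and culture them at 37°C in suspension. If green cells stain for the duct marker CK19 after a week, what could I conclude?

The standard objection is that lingering tamoxifen could label new cells in culture, but six weeks allows it to clear.

I also notice a slow labelling step at body temperature. A specimen that changes while being marked leaves an incomplete record of what it was. Scraped gut lining likewise loses a transporter protein before it can be blotted, probably to digestive enzymes. Isolated human acinar cells lose Amylase promoter activity during warm delivery of Cre adenovirus, which is why they're transduced overnight at 4°C and then rewarmed.

But that requires identity to be unstable during labelling. Ours will be marked inside a healthy pancreas, where acinar cells stay acinar, and the recombination is permanent before isolation begins. I'll culture at 37°C as planned, and read green, CK19-positive cells as acinar descendants that have acquired a duct marker.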